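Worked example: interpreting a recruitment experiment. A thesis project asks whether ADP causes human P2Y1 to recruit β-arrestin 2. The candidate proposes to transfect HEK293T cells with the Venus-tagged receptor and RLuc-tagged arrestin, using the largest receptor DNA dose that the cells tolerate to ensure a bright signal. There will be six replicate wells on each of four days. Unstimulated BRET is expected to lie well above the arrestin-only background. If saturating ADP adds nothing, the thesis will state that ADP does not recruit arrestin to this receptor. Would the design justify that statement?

It would not. At high expression, P2Y1-Venus recruits β-arrestin 2 before stimulation, and ADP produces no detectable increase. The same agonist gives a response when there is less receptor. Replication at a single high dose would merely reproduce the masking.

The design must therefore vary receptor expression. With arrestin plasmid held constant, the candidate should transfect the proposed receptor dose and 10-fold and 100-fold reductions, retaining the arrestin-only control and verifying steady donor luminescence. Each group is read 15 minutes after vehicle, 10 µM ADP or 10 µM MRS2179, an inverse agonist. The baseline is the difference between vehicle and arrestin alone, and each response is the difference between ligand and vehicle.

Masking is established when MRS2179 lowers the elevated baseline and ADP becomes effective at a reduced receptor dose. By contrast, a low baseline with no response at any dose would argue against masking, leaving either absent recruitment or an assay unable to detect it.

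The candidate should perform the titration first, then spend the four replicate days on the dose with the clearest reproducible ADP rise.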